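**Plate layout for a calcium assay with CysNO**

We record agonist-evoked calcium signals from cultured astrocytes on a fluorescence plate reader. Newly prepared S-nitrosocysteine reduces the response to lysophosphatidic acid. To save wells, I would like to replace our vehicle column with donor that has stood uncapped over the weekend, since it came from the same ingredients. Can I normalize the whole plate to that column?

**Best answer:** Keep the vehicle column, matched for pH. Decomposed CysNO can have activity of its own, and it can nearly eliminate receptor-driven G protein activation in brain sections. That is not established for astrocyte calcium signals, but any suppression would shrink your denominator and could make inhibition look like enhancement. Give the weekend solution separate wells, and compare them with vehicle and untreated wells using several agonists. It qualifies as a control only if it proves inactive. To establish specificity, test thiol reversal and a second fresh donor, such as S-nitrosoglutathione.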